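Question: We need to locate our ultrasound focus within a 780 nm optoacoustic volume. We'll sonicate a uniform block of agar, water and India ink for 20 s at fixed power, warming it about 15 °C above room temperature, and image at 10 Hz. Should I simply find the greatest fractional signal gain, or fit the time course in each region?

Best answer: Picking the maximum is unsafe if heating transforms the target so that less excitation reaches it. Brain ablation can behave that way: the core's signal turns down and its surroundings overtake it, probably because coagulation increases scattering. Labs disagree on this, so it needs checking when brain is the sample.

Your block, however, has no tissue protein to coagulate, and agar stays set at those temperatures. Its optical properties remain essentially constant, while warming increases the efficiency with which the water generates sound. The greatest gain therefore marks the greatest heating.

Take the simple route. Record 10 s of baseline, average the last few frames before switch-off, compute fractional change, and use the centre of the strongest patch as your focus.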